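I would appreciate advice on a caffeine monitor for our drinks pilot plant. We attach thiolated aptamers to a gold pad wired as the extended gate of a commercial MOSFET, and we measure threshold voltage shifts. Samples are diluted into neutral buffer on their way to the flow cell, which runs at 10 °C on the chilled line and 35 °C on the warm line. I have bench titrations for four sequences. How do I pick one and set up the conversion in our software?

Screen all four sequences across your temperature range, and give each line its own calibration, including the direction of response. You may need a different aptamer on each.

Caffeine is uncharged in your buffer, so the threshold shifts mainly because binding rearranges the negatively charged DNA. Temperature affects how that DNA is folded beforehand. One strand may contract on binding when cold, extend when warm, and bind without moving in between. A bench curve with an automatic zero could then report a caffeinated drink as caffeine-free.

First, hold the flow cell at 7, 10, 15, 20, 25, 30, 35 and 38 °C in turn, using caffeine-free product diluted as usual. Once the baseline is level, raise the caffeine stepwise, waiting roughly 15 minutes per addition. Do this in triplicate and include a pad bearing a nonbinding strand. Judge amplitude changes on the same pad, because pads vary.

Next, fit S = Smax·c/(K + c) for each temperature. Here S is the signed shift, c is concentration, and the limiting shift Smax may be negative. Don't substitute a solution affinity for K, which can be larger on a device.

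Keep any sequence with a repeatable dose response, whichever way it goes, and set one aside as silent only if it gives nothing at any temperature you could run. For each line, choose one that responds on both sides of the set point. Program c = K·S/(Smax − S) with that line's parameters, flag readings near saturation, and multiply by the dilution factor.

Finally, cross-check with nonfaradaic impedance, where a compacting layer should gain capacitance. For silent sequences, calorimetry at several temperatures can confirm binding, and an enthalpy that barely varies suggests little refolding.

The evidence for reversal comes from cortisol aptamers in gels on organic transistors, so your screen must establish whether and where it happens on gold.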